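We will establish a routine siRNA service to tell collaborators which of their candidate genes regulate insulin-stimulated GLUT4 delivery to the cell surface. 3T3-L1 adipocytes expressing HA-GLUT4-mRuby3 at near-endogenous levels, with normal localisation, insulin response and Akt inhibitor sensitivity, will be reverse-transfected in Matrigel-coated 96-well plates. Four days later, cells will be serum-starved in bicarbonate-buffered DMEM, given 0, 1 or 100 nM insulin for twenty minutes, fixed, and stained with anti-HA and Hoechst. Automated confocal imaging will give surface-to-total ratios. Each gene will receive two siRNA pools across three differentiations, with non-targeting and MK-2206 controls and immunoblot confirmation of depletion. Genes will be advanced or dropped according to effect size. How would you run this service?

Let's follow a gene through the service and ask how we could misjudge it. Bicarbonate medium turns alkaline in room air, but starvation and stimulation can both happen in the CO2 incubator, so ordinary handling covers that. Anti-HA staining must be confined to the surface, which it should be in fixed, unpermeabilised cells. Four days may be too short to deplete a stable protein, but the immunoblots will tell us, and two pools offer reasonable protection against off-target effects.

The harder question is whether the reporter responds to gene depletion as native GLUT4 does. Near-endogenous expression makes gross saturation of the sorting machinery less likely. However, we are still adding a doubly tagged protein to the native pool, under a different promoter. Normal localisation and insulin response show that it travels correctly when the machinery is intact, while MK-2206 shows that we can detect a near-complete signalling block. Neither establishes that partial loss of a sorting or tethering protein produces the same effect on both forms of GLUT4.

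That matters because effect size decides each gene's fate. If the reporter blunts moderate trafficking defects, we could drop real regulators while every control looks healthy, and nobody would revisit them. The 1 nM dose helps reveal shifts in insulin sensitivity, but cannot expose a difference between reporter and native protein.

We should therefore add one benchmark before opening the service. We would deplete a few established regulators, such as Rab10, TBC1D4 and syntaxin 16, and compare the reporter's response with native surface GLUT4 in parental adipocytes, measured with an antibody against an external epitope or by surface labelling. If the effects agree, we run as planned, and if the reporter compresses them, we base decisions on native GLUT4. Blunting is only a plausible risk, but we can be fairly sure the present controls would miss it.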